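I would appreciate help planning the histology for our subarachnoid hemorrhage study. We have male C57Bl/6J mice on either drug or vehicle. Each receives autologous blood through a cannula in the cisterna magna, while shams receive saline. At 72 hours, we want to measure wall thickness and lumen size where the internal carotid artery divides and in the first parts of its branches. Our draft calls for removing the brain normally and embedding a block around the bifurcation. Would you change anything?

I would keep your draft. A bifurcation block can mislead when hemorrhage is induced with an intraluminal filament and the aim is to find the tear. In C57Bl/6 mice, the filament usually appears to leave the internal carotid near its sharp bend just inside the skull, so those specimens must start at the carotid canal. You deliver blood into the cisterna magna. No filament passes up the carotid, so there is no carotid tear to recover, and you can sample the segments you want to measure.

1. Perfuse every mouse at 72 hours with buffer followed by fixative. Keep pressure, temperature and duration constant, because perfusion conditions affect vessel caliber.
2. Remove the calvarium and lift the brain gently, snipping the nerves and carotids as they appear so that the arteries are not stretched.
3. Photograph the ventral surface to document any remaining blood, and postfix all brains for the same time.
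4. Trim a block containing the bifurcation and the beginnings of the middle and anterior cerebral arteries. Leave the vessels on the brain for support, and use the same side throughout.
5. Orient the tissue so that the target artery is cut transversely. The branches run in different directions, so divide the block if necessary.
6. Take sections at fixed distances from the bifurcation and stain them with hematoxylin and eosin or an elastin stain. Reject oblique profiles by a rule set in advance, since they exaggerate wall thickness.
7. Have someone unaware of the groups measure lumen area and wall thickness in several sections per segment.
8. Average those readings within each mouse, and compare drug, vehicle and sham groups with the mouse as the unit of analysis.

Process the groups together, because dehydration shrinks tissue and a difference between batches could resemble a drug effect.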